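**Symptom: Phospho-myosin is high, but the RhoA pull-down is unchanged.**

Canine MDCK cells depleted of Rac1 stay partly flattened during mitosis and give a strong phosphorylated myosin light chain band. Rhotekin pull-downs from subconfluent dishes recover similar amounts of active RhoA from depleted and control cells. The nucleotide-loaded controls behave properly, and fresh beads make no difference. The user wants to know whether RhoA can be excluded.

It cannot be excluded yet, because mixed cultures dilute any increase restricted to G2. Repeat the pull-down on both lines using asynchronous cells, G1/S cells from a double thymidine block, and G2 cells held in about 9 µM RO-3306 for 16–20 hours. Verify enrichment by DNA content. Harvest without a recovery period, or the lines may enter mitosis at different times. Compare equal protein within each condition in three or more independent experiments. Keep all three conditions, since evidence for G2 specificity is limited and your cells may differ.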